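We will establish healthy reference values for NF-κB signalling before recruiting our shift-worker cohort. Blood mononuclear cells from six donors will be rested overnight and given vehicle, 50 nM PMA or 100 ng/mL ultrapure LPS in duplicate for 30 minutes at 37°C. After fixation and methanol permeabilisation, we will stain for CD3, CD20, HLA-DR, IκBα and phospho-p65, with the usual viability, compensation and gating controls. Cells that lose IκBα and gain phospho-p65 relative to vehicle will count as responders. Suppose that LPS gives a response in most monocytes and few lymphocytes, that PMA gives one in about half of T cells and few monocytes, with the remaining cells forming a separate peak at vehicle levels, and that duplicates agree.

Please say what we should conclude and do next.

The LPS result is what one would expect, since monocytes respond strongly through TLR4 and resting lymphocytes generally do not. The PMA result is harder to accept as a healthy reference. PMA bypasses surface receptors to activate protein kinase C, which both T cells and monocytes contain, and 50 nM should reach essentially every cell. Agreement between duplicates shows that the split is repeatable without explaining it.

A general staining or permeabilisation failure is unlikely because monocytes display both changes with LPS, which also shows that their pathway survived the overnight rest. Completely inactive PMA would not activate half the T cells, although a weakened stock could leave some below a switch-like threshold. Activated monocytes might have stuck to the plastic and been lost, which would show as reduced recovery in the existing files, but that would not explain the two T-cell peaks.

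What should this positive control look like when everything is working? Bypassing the receptors suggests a uniform response, but mechanism cannot establish how complete it is in each lineage. That has been measured experimentally: by 30 minutes, 50 nM PMA alone tends to shift essentially all healthy T cells, without ionomycin, while monocytes shift little. The pattern rests on few donors, but it makes your monocyte result unremarkable and the unshifted T cells a probable technical fault, which duplicates would share.

Do not set reference values from this run. Repeat all three conditions in two donors at the same dose and time, comparing the present PMA with a fresh stock. Use a 37°C water bath and mix in the fixative promptly and thoroughly, since uneven warming or fixation could also leave cells behind. If only fresh PMA removes the second peak, the old stock is implicated, whereas success with both points to handling. Collect the reference data once T cells move as one population.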